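Anatomists measure fruit fly brains to tell males from females. Use the traditional compartments, though, and you overlook the best evidence. The patches that are much bigger in males straddle those compartments and get averaged with their unremarkable surroundings.

Plant pathologists meet this when they grade viral disease with one number. A resistance gene can keep leaves green without stopping them curling, so the grade scarcely improves. In each case, whatever stays the same muffles whatever changes.

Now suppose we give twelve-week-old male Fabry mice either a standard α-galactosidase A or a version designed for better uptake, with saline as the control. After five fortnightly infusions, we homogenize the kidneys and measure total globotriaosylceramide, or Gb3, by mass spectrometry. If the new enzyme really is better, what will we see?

Notice that one number again represents many things, and it can fall only as far as its most stubborn members allow. Our green leaves, our enlarged patches, are the non-hydroxylated species, where the effect shows. Our curling and unremarkable surroundings are the hydroxylated ones. So expect both groups near half the saline level, and a temptation to abandon a good enzyme.

You couldn't guess the chemistry from flies. You have to know that in these kidneys, Gb3 carrying one or two extra hydroxyls barely responds to treatment. Acquire all three classes, from about C16 to C26. Compare the enzymes by the ratio of geometric means of non-hydroxylated Gb3, and show both hydroxylated classes beside it, because they are still stored substrate.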